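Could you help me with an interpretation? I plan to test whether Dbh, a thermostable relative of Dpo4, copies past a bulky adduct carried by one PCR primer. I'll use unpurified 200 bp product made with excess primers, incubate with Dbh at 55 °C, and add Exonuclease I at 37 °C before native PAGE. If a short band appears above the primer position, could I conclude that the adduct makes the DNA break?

Not from that alone. Between your experiment and your gel lies an incubation in which an enzyme still has substrates. Such a mixture carries on reacting, and what you finally measure includes products of the handling. Root biologists face this when a plant's own enzymes cut up a chitin signal during the assay, making the plant seem less sensitive than it is.

Your counterpart is a polymerase working on spare primers. It could create short DNA with no breakage at all, and you would blame the adduct.

For Dpo4 this is known. At 37 °C, primers pair through short matches that melt at 55 °C, and it extends them into dimers. Exonuclease I spares duplexes, and you can't count on it reaching the primers first. For Dbh I only suspect it, so split the reaction. Digest half directly. Column-purify the other half immediately to remove polymerases and dNTPs, add ThermoPol buffer to 1X, and digest for 4 minutes at 37 °C. Run an undigested sample too. A band that appears only after direct digestion points to dimers. Keep that purification unless denaturing PAGE with SYBR Gold shows that PCR has exhausted the primers.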